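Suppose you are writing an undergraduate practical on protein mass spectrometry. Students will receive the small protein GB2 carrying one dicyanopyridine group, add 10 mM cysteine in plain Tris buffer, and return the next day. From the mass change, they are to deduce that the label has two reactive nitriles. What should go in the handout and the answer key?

Your answer key needs a reaction that finishes. On the related GB1, that overnight mixture converts neither nitrile. With 300 mM NaCl, which perhaps screens repulsion involving cysteine's carboxylate, it converts one. Your students would risk miscounting.

With 0.5 M cysteine and 300 mM NaCl, both react within half an hour, on ERp29 and maltose binding protein as well. Put that in the handout, at pH 7.5 with 10 mM TCEP. Rehearse it on GB2, and print the key once the intact mass shows two additions, totalling 208 Da.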